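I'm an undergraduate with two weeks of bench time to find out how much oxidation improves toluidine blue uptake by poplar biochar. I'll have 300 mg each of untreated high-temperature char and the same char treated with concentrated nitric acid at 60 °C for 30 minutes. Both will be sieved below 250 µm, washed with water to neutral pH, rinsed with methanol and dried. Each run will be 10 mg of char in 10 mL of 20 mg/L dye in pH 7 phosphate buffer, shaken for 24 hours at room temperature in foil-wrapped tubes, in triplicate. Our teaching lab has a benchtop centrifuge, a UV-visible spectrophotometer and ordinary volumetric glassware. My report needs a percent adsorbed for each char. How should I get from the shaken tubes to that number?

The basic route is to spin out the char and compare the dye left in solution with what you started with. That treats every loss of blue as uptake, so I want to consider what else could change the reading. Foil takes care of light, and the buffer should hold both washed chars near the same pH. Toluidine blue can stick to tubes, but using dye shaken without char as your reference largely accounts for that. Filters can take up dye too, so the centrifuge is the better tool.

The harder question is whether dye absorbs light the same way in both supernatants as in clean buffer. Nitric acid can create acidic fragments and very fine particles. Your washes should remove much of this, but do not prove that nothing emerges during a day at pH 7. Brown material would add absorbance and understate uptake, which a char-only blank would correct. However, negatively charged fragments can also bind toluidine blue and shift it toward purple, lowering the usual peak while the dye stays in the liquid. That could make oxidation look better than it is, even with tight triplicates and a blank subtracted. It is only a risk, but adding known dye to char extract tests it cheaply.

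There is also a ceiling, since each tube supplies only 20 mg of dye per gram of char. If both chars remove nearly everything, your percentages will be valid but will not rank them.

I would centrifuge until clear, read the supernatants at the dye peak near 630 nm, and convert to concentration with standards in the same buffer, diluting into the linear range. Percent adsorbed is 100 times the difference between the no-char and sample concentrations, divided by the no-char concentration. Alongside the first run, shake each char in buffer alone, use part of its supernatant as the blank, and spike the rest to about 5 mg/L dye. Compare its blank-corrected spectrum with identically spiked buffer. If peak height and shape agree, I am confident in your percentages. If they differ, make that char's standards in its own extract and report the result as apparent uptake.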